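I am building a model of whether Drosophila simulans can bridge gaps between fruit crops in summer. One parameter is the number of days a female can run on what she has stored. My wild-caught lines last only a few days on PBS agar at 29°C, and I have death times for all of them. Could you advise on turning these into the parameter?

Remeasure before fitting, because PBS may kill females that still have fuel. Prepare the published holidic diet with only its salts, trace metals and buffer in 2% agar. In D. melanogaster this prolongs survival, sometimes to around ten days, and uncovers lipid changes that brief assays miss. The evidence is modest and may not carry over to simulans, so test it alongside PBS and water agar, changing vials every two days. Treat your current times as lower bounds, and check remaining triglyceride and glycogen before equating death with empty stores.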